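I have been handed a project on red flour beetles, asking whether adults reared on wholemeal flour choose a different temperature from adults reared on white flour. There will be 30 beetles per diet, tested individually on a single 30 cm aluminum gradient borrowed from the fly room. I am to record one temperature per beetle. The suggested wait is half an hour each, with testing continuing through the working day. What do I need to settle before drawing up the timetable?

I need to find out how long a beetle really takes. Single adult Canton-S fruit flies on a 30 cm gradient give about the same mean at three minutes as at 10–20, and they choose warmer temperatures later in the day. If beetles share that daily shift, all-day sessions would mix clock time into my diet comparison. Yet the fly timing may not transfer, and an early reading of a slow beetle could simply show how far it had walked.

I will first read about 12 beetles per diet at 3, 10 and 20 minutes within one trial, varying the release point. I will alternate diets and keep to 2–4 pm, taking as many days as that requires.

I will judge changes against the smallest diet effect I care about. If readings drift, I will wait until they level off, beyond 20 minutes if necessary. If beetles keep wandering, I will average several readings. If individual readings and the gap between diets hold steady, I will run the main experiment at three minutes, in that same window.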